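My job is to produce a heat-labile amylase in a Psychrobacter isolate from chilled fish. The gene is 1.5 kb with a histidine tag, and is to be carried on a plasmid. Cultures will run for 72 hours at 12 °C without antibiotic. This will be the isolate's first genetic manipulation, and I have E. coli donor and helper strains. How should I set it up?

I'm asking an untried host to propagate foreign DNA. However efficiently a plasmid enters, it lasts only if its replication system works with the cell's own proteins, and success in other genera can't guarantee that.

By habit I'd pick pBBR1MCS-2, but it can fail to establish in Psychrobacter. With the gene already inserted, I might read bare plates as amylase toxicity. The barrier is probably replication, since a native replication module can make the vector usable. Other labs' experience is mixed, and at least one strain takes it unmodified, so I need evidence from this isolate.

I'll start with pPS-BR, a shuttle with a Psychrobacter replicon, and move it in empty by triparental mating. I'll purify transconjugants, recover intact plasmid, and count the fraction still resistant after 72 unselected hours at 12 °C. The amylase goes in once the backbone has passed.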